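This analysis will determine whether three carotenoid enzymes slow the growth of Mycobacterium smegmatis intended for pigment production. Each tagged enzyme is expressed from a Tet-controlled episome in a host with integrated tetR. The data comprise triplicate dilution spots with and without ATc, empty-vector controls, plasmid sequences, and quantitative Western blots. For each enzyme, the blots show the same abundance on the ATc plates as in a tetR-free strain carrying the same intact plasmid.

We will use the standard comparison of induced and uninduced growth. That comparison can miss inhibitors when ATc leaves cells with less protein than they would make without TetR. Here the blots show that all three enzymes reach their repressor-free levels, so that shortfall is absent.

For each replicate, we will divide the viable count with ATc by the count without it, then compare this ratio and colony size with empty vector. Reproducible reductions will be scored as inhibition. Otherwise, the enzyme will be recorded as non-inhibitory at the measured abundance.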